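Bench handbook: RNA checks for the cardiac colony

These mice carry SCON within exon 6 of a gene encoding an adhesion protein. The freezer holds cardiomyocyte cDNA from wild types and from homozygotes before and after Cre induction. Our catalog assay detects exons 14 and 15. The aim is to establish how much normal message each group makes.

1. Measure the junction from exon 6's downstream portion into exon 7. SCON's donor can bypass that portion in some transcripts before Cre, and practically all afterwards at affected loci.
2. Compare it with the catalog assay, calculating 100 × 2^(−ΔΔCt) against wild type for each. A lower junction value suggests bypassing, which the catalog assay hides.
3. Require an insertion site where losing that portion causes a frameshift and early stop, or functional protein may persist.
4. Repeat for every allele, because outcomes differ and prevalence is unknown.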